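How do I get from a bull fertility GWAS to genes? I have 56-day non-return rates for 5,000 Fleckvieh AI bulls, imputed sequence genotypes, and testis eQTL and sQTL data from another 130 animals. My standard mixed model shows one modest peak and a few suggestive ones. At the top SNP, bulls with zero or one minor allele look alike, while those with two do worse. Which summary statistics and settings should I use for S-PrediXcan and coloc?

Use recessive-coded statistics in both programs at loci where they outperform the additive scan, and leave your dosage weights unchanged. Your top SNP looks recessive, and additive coding discards about two thirds of the chi-square for such an allele at frequency 0.2. Your suggestive peaks could be similarly weakened.

1. Refit the mixed model with 1/0/0 and 0/0/1 for reference homozygote, heterozygote and alternate homozygote. Require minor allele and tested homozygote frequencies above about 0.5%.
2. Select the lower-P coding per variant, and negate effects from 1/0/0.
3. Give the whole unthresholded file to S-PrediXcan, for splicing and expression, with separate Bonferroni cutoffs. The mismatch in coding is tolerable because a haplotype can affect transcripts per copy but fertility only when homozygous.
4. Run coloc.abf with those statistics about 5 Mb either side of peaks reaching P < 5×10⁻⁸. Accept significant genes with PP.H4 > 0.8.
5. Confirm that conditioning on the best colocalized variant flattens the peak.

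This approximation has limited validation and gives optimistic P values, so look for inflation outside the peaks.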